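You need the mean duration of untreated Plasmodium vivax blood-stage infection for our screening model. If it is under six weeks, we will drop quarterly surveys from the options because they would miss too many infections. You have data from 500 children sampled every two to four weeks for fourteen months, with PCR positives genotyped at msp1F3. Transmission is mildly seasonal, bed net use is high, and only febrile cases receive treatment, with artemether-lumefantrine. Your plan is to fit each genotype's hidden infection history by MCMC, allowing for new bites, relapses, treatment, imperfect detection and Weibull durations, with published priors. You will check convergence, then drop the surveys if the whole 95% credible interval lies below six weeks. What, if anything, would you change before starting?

The threshold is six weeks and samples are two to four weeks apart, so an infection near the threshold appears in only about one to three samples. Some of those will be falsely negative. Much of the duration estimate must therefore come from how the model interprets gaps.

In vivax, a positive, a negative and another positive of the same genotype could be one continuous infection with a missed detection, or two short episodes joined by relapse. A common msp1F3 allele could also arrive through a new bite. The model allows for all of these, but that does not mean the data can separate them. Short infections with frequent relapses may fit about as well as long infections with poor detection. The priors and the Weibull shape could then settle the answer, and the chains could converge on a narrow interval in the wrong place.

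The other features worry me less. Mild seasonality should mainly affect when infections begin. Bed nets reduce new bites without directly changing clearance. Artemether-lumefantrine cuts blood infections short and spares hypnozoites, but treatment and relapse are already modeled. Fourteen months is long relative to six weeks, so censoring at the ends should be manageable. Five hundred children provide precision, although numbers alone cannot resolve an ambiguity built into the sampling.

What is missing is evidence that this procedure can recover a known duration. A good fit to the observed records would not supply it, since both explanations could reproduce them. Simulation would, at the cost of some computing time.

Before fitting the real data, I will add one recovery test. I will simulate repeated cohorts with true means of four, six, eight and twelve weeks, using the actual visit schedule, allele frequencies and treatment rule across plausible relapse and detection rates, then fit them with the unchanged priors. The six-week rule will stand only if the intervals cover the truth at roughly the stated rate and rarely fall wholly below six weeks when they should not. Otherwise, quarterly surveys stay among the options. I am confident the test is worthwhile, but unsure whether the model will pass.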